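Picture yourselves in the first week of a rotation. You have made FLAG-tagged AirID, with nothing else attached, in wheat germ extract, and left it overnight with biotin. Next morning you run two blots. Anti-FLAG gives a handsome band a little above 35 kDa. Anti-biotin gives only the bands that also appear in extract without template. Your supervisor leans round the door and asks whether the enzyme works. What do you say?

Say that you haven't tested that yet. BioID and TurboID label themselves, but AirID on its own leaves no detectable band, however healthy it is. Attach a bait and the fusion may become labelled, but you have no bait here. So give the enzyme a target. Add biotin, ATP and an AviTagged protein of a different size, alongside a reaction lacking enzyme. An enzyme-dependent band at the target's size demonstrates catalysis. The evidence for the missing band is limited, so look at both positions on your membrane, but answer your supervisor from the target's.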